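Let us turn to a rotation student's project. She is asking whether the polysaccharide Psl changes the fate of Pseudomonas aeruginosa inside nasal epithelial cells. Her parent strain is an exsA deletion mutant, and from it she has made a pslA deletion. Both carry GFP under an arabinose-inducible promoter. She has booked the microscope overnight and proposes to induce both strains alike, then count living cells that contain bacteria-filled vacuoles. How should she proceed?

Before approving a shared label, ask whether it could alter one strain's behavior more than the other's. With this label, the known concern involves type III secretion. Arabinose can reduce effector secretion in bacteria carrying the inducible plasmid, and fewer of them then spread into the cytoplasm. A secretion-null strain stays in vacuoles whatever you add. If she were comparing wild type with such a mutant, she could lose part of the difference, and we would give her wild type a secretion-promoter reporter instead.

Now look at her parent strain. It has no exsA, and neither does its derivative. Without that activator, the secretion system is already off in both. Her proposal is sound, so let us walk through it.

She begins by infecting separate wells with each strain at a multiplicity of 10. Three hours later, she replaces the medium with one containing 200 micrograms of amikacin per milliliter, along with propidium iodide. The antibiotic kills the bacteria outside, and the dye marks host cells whose membranes have failed.

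At three and a half to three and three-quarter hours, she brings all the wells to 1% L-arabinose. For a well holding 270 microliters, that means adding 30 microliters of a 10% stock. Why does she wait until then? Dead bacteria cling to cells and keep any GFP they have already made. By inducing late, she lights up only the survivors.

She then images once an hour, starting at hour four and finishing at hour twenty. In each frame, she finds the invaded cells, sets aside those stained with propidium iodide, and records where the bacteria sit in the rest. Finally, she repeats the infection on independent days and compares the two time courses directly. Her conclusion will describe what Psl does in GFP-expressing bacteria that lack type III secretion.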